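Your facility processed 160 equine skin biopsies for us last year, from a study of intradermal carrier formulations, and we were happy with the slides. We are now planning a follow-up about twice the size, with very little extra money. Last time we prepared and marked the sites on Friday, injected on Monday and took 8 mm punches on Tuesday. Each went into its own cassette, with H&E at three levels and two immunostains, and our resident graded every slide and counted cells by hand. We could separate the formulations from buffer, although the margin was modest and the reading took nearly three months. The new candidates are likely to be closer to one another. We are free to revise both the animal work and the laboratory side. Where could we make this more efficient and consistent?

The biggest gain should come from replacing hand counts with scanned slides and automated counting in QuPath, which is free. Try it on last year's slides first, checking against your resident's counts. Continuous measurements should separate close candidates better than grades, and the resident need only review outlines and a blinded tenth of the counts.

Those data will also show whether one central level and one immunostain preserve the separation. If so, drop the rest. Embedding four differently inked half punches per block would then put 320 biopsies into 80 blocks, half last year's number. Mix treatments across blocks and staining runs, include a control tissue in each run, and standardise fixation at 24 to 48 hours. Tissue microarrays save more, but small cores can miss patchy infiltrates.

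Keep the Friday, Monday and Tuesday schedule if you only clipped. Shaving and scrubbing can leave microscopic ulcers and inflammation four days later, even in skin that looks normal, and may have narrowed your margin. Check last year's buffer slides for this, and count superficial and deep dermis separately, as the deep layer may discriminate better. If they are ulcerated, try gentle clipping and cleaning, leaving any shaving until just before biopsy. That remedy is unproven, so pilot it, including prepared but uninjected skin and untouched skin.

Have one person inject, mark the centre of each actual bleb, and biopsy in injection order at 24 hours, because an off-centre punch can easily obscure a modest difference. Give every horse all candidates, buffer and one of last year's formulations, rotating positions.

Before booking animals, use last year's within-horse variation to calculate the difference you could detect. If it is too large, test fewer candidates with more replication.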